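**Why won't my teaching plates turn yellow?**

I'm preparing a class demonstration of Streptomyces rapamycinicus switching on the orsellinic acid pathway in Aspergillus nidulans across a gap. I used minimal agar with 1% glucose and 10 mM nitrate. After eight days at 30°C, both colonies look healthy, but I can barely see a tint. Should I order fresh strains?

Change the plates first. Despite its name, your medium grows enough mycelium to make the response nearly invisible, probably by leaving less inducer for each cell, although direct nutrient effects have not been excluded.

Leave all carbon and nitrogen sources out of the main agar. Punch two 15 mm holes, then fill one with your present medium for Aspergillus and the other with M79 agar for Streptomyces. Inoculate only there. In about a week, check the wispy growth facing the bacterium for yellow, alongside a plate carrying just the fungus.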